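A test that has been proved on one form of a molecule may fail on another, and its failure looks exactly like absence.

Carbohydrate chemists detect galactose at the end of a sugar chain by seeing whether an enzyme clips it off. In zebrafish eggs, that galactose can sit on a second galactose, where the usual bovine enzyme leaves it alone. The chain scores negative, although ordinary standards digest perfectly.

Veterinary microbiologists look for mutations linked to poor drug response by amplifying a mycoplasma's parC gene. Many isolates carry a divergent version that reference primers miss, and a mutation confined to it goes unseen. In both cases, success with the familiar form lends false authority to a negative.

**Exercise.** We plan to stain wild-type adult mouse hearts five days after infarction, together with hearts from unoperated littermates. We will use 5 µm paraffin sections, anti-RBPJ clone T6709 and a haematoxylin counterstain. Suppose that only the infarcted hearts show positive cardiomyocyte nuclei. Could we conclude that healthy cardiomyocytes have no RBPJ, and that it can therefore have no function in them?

**Solution.** The claim extends one reagent's success in one condition to its negative result in another, where the target may take a form it cannot recognise. The antibody stands where the enzyme and primers stood. RBPJ in injured heart matches the ordinary standard or reference gene, and RBPJ in healthy heart matches the form that escapes. We would underestimate the resting protein and dismiss any job it does there.

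The analogies cannot tell us which state an antibody prefers. It is a particular observation that T6709 can follow Notch activation, staining injured heart while barely marking resting heart that contains RBPJ. The molecular explanation is unsettled and results from other labs are mixed, so withhold the conclusion and check directly. Stain adjacent sections with a total-RBPJ antibody such as D10A4, using pH 9 heat retrieval, a 5% BSA block and 1:300 primary overnight at 4°C. If healthy cardiomyocyte nuclei stain clearly, report RBPJ as present in both groups, and interpret the T6709 difference as probable activation.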